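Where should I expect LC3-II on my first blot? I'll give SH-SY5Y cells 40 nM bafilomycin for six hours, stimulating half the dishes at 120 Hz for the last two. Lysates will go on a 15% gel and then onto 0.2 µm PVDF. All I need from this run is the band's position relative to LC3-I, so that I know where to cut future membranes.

Most people would worry about losing such a small protein during transfer, but your fine-pored membrane is suited to it.

You are combining an inhibitor with a second treatment, which can change the signs of inhibition. Stimulation, by an unknown route, can remove most of the LC3-II that builds up under bafilomycin. That would undermine any claim that a protein disappeared while autophagy was blocked.

Your question, though, concerns position. Your stimulated lanes may well be fainter, but a smaller amount of LC3-II runs in the same place. Expect it at roughly 14 to 16 kDa, just below LC3-I at about 16 to 18. Run the blot as planned, locate both bands against the ladder, and leave a generous margin when cutting.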